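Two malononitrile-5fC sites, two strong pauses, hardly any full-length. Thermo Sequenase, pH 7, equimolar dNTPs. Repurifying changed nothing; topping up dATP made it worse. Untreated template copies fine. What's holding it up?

Most likely the polymerase is stalling after inserting A opposite the adducts. Malononitrile-labelled 5fC is known for reading as T, but at pH 7 Thermo Sequenase inserts both A and G there and continues more readily after G. Extra dATP sends more strands into the pause. Two sites compound the loss: 20% bypass at each leaves only 4% full-length. Your untreated control and repurification make bad enzyme or carryover unlikely.

Try 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, keeping any ddNTPs proportional to their dNTPs. Use about 4 mM magnesium at 60 °C, sampling at 10, 30 and 120 minutes beside your equimolar mix. Some pausing may remain. If it's still strong, lower the dATP:dGTP ratio further, watching for new stops from dATP shortage. If the pauses chase into full-length product, use longer incubations and two to four times more enzyme.

Favouring G won't suit a C-to-T assay, where A is the signal. In that case, compare pH 7, 8 and 8.8 with 200 µM each dNTP, because 7 is well below this enzyme's usual range, and Tris falls further on heating. Higher pH favours A over G but isn't guaranteed to improve bypass.

If neither helps, map the pauses beside a dideoxy ladder from the untreated template. A band ending one base before the site means insertion is slow, while one ending opposite it or just beyond means extension is slow. In the latter case, try raising the next required nucleotide to about 500 µM, unless it's dATP. A large top-up can also tie up magnesium, so add matching magnesium if total dNTP approaches its concentration.

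If the pauses persist, try KlenTaq or Vent (exo-), and test templates carrying each site alone, especially if the two are within a few bases. Good bypass singly but not together would implicate their spacing. Sequence whatever full-length product you recover, because forcing bypass can introduce deletions or favour incompletely labelled molecules. G insertion and missing label both read as C, so confirm labelling by the template's 48 Da mass gain.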